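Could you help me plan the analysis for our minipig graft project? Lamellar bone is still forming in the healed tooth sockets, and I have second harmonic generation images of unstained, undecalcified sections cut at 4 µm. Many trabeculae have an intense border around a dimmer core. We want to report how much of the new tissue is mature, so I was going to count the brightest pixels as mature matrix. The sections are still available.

Classify the tissue using calcium maps of the exact sections you imaged, aligned by their osteocyte lacunae. Neighboring sections will not match closely enough. Score mineralized cores as bone, and provisionally score borders with signal but little calcium as deep osteoid.

Expect that osteoid to be the brighter tissue, although it holds far fewer fibrils. Its collagen seems ordered already, and mineral possibly weakens the signal from bone. Your threshold would therefore count immature matrix as mature. Support for this pattern is still slim, so confirm it in each pig's overlays.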